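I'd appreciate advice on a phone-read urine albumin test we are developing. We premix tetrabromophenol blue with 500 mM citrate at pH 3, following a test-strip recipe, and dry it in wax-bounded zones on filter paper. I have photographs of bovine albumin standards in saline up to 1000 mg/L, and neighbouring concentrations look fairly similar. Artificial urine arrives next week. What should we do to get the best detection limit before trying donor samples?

Tetrabromophenol blue dried on filter paper can respond two to three times more steeply at pH 4 than at the traditional pH 3. Picking the pH that keeps blanks yellow can therefore sacrifice sensitivity.

First, apply 5–10 mM dye and 100–250 mM citrate in separate drying steps. Prepare pH 3, 4 and 5 zones and run triplicate standards on them side by side. Record the red channel 15 minutes after sample addition. Judge each by slope, linear range and detection limit, which is 3.3 times the standard deviation of the intercept divided by the absolute slope.

Second, test a series of citrate strengths. Going from weak buffer to 500 mM can roughly halve the slope, although very weak buffer shortens the linear range.

Third, compare saline and artificial urine calibrations. Urine can override the dried citrate and read falsely high. If so, try 500 mM at pH 4, or return to pH 3, and verify with spiked samples. The supporting evidence is narrow, so treat these gains as approximate until you have measured them.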